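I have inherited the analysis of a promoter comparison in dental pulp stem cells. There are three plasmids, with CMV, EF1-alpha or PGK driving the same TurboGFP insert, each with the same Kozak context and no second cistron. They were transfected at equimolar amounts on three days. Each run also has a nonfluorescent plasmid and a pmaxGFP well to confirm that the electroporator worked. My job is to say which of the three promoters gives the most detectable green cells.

Before ranking by percent positive, I should check what is fluorescing in each sample. Rankings become misleading when the reporter changes along with the vector. Even the kit's GFP and its relative TurboGFP can differ enough in signal to put different fractions of cells above autofluorescence.

Here all three candidates have one insert, one start context and one position in the transcript. Reporter identity cannot explain differences among them. The pmaxGFP well only tells me that each run worked, and it is not a contestant. I have nothing to reclone.

I will set the gate from the nonfluorescent sample and extract percent positive and intensity for each candidate. Since cell density and passage can move the values between runs, I will divide by the CMV result from the same day, then summarize the ratios across days. The promoter that consistently gives the largest positive fraction gets my recommendation. I will describe that as more detectable expression, which is what I was asked about, since these files do not measure DNA uptake.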